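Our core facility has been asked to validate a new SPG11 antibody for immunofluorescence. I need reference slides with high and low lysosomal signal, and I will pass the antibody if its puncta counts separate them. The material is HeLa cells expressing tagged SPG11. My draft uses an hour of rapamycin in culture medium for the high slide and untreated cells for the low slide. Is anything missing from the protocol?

Your standards are likely to come out reversed, which could fail a good antibody. An hour of rapamycin or Torin1 lowers lysosomal AP-5/SPG11/SPG15 beneath the untreated level. These drugs retain mTORC1 on the organelle, where it may block the complex, although the blocking is still conjecture. Nutrient withdrawal releases mTORC1 and raises the signal.

1. Make the high slide by starving cells for an hour, and use fed cells with vehicle as the middle reference.
2. Make the low slide with 100 nM wortmannin for an hour, which depletes the PI3P that the complex requires.
3. Keep 200 ng/ml rapamycin as an extra slide on which you expect reduced signal.
4. Qualify the slides independently by staining for the tag, LAMP1 and mTOR. Look for diffuse mTOR after starvation and lysosomal mTOR after rapamycin. A phosphorylation blot cannot separate those states.
5. Score the new antibody's puncta with a fixed threshold, zeros included, and divide by each batch's vehicle mean.

Pass the antibody if it follows the tag across these slides and loses its signal after SPG11 knockdown.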